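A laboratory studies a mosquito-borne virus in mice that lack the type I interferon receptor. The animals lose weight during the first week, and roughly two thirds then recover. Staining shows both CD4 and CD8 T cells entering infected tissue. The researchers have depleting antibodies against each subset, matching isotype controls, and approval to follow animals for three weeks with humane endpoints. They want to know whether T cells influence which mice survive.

Survival reflects both infection control and immune injury, and each T cell subset can alter what the other does. Removing one can therefore be worse than removing both.

Let control survival be S0. Write survival after CD4 depletion as S4 = S0 + a, after CD8 depletion as S8 = S0 + b, and after both as S48 = S0 + a + b + I, where I is the interaction.

Comparing only combined depletion with control measures a + b + I. That sum can be zero even when a and b are strongly negative. Four unknowns require four concurrent groups, which give I = S48 − S4 − S8 + S0. Independent binomial variances add, so its standard error is approximately √Σ[S(1−S)/n].

Size the groups to detect a and b. With three log-rank comparisons against control at 0.05/3, 80% power needs about 25 mice each for a fall to 20%, or 70–80 for a fall to 40%.

Survival also omits slow recovery, so examine daily weights and survivors' tissue virus at three weeks before dismissing T cells. Several models show no reversal, so check whether S48 exceeds S4 and S8 in yours.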